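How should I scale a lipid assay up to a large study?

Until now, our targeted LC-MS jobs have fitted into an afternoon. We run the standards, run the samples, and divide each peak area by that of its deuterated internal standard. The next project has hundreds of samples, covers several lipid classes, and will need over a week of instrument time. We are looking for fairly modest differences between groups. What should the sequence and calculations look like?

Each number you report comes from two measurements made at different moments: the sample's area ratio and the calibration slope that converts it. In an afternoon, those moments are close. Over a week, the slope can change between them, because even a lipid's own co-eluting deuterated form does not always cancel drift. Sphingolipids show this most often. A slope that has gained 30% since calibration inflates concentrations by roughly 30%, while the chromatograms look perfectly healthy. Averaging the week's curves merely recentres the trend.

The essential change is to keep a calibration close to every sample.

1. Schedule at least one complete standard series for each 96-well plate, at regular intervals, preferably with another at the end. Shuffle your groups across the queue.
2. Spread around six pooled quality controls (QCs) over each plate.
3. Give each series its own 1/C-weighted line, R = a + bC, relating area ratio R to concentration C. In discovery work, it passes if r² tops 0.99 and at least six levels come within 25% of their assigned values. Tighten this for regulated work.
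4. Read all unknowns and QCs from the passing line closest in time on their instrument. With a blank matrix such as 2% albumin, compute (R − a)/b. With spiked plasma, compute R/b, provided blanks are negligible, since the intercept includes native lipid.
5. For every class, follow slopes and QC values over injection time. Compare the QC coefficient of variation (CV) from one curve with that from local curves. You want no remaining trend, no steps, and a discovery CV of 25% or better.

Why slopes move, and which way they usually go, is not established. Some classes may hold steady enough to share a curve, which step 5 will reveal. Finally, differences between single measurements carry a relative standard deviation of about √2 × CV, so modest effects still need replication.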